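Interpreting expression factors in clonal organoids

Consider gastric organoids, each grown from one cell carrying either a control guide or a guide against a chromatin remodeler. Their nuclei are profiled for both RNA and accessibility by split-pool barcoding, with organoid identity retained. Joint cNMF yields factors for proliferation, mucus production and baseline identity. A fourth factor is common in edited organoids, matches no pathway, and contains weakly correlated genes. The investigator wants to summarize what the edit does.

A factor need not describe a shared state. NMF can group nuclei that each express different stray genes. Discarding such a factor hides heterogeneity, while naming a cell type after it invents uniformity.

Two measurements test this possibility. Similarity is the median pairwise Pearson correlation among the top 5% of nuclei with nonzero usage, across the top 20 genes. Dispersion is the median distance to an organoid's centroid in 30 principal components. Calculate its Spearman correlation with median usage across organoids with at least 20 nuclei.

Next, permute each gene independently across nuclei and refit at the same rank, 30 times. Score each null factor for similarity and correlation with the observed dispersion. A variability axis should have lower similarity and a stronger dispersion correlation than these factors.

Confirm the associations after depth matching and among edited organoids alone, and seek support from accessibility peak entropy. Judge replication by these properties, since the genes may change. The evidence comes from one regulator in pancreatic cancer lines, so leave an organoid factor unresolved unless its own tests agree.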